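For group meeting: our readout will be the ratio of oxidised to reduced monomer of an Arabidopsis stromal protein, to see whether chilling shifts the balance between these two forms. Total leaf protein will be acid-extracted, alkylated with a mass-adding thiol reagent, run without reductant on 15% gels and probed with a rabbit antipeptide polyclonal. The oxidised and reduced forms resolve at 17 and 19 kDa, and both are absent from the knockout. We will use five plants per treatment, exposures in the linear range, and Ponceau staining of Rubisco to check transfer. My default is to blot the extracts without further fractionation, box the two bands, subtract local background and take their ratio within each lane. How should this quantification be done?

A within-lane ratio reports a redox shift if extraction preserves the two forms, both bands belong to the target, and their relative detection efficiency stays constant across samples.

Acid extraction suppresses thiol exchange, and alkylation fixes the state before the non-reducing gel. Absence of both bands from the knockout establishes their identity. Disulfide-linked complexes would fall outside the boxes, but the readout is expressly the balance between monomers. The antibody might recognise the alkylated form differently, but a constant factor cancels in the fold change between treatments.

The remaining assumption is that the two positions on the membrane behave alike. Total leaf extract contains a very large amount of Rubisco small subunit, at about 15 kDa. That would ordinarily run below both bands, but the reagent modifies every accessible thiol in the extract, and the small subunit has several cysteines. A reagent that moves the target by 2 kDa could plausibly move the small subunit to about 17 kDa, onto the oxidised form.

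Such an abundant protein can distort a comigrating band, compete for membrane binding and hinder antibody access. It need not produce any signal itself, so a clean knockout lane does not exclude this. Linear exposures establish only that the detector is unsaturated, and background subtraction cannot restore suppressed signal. For this to mislead the comparison, however, the suppression would have to differ systematically between chilled and control lanes. Every extract receives the same reagent and runs on the same kind of gel, so the small subunit should sit in much the same place throughout. Rubisco is also a large pool that turns over slowly, so similar loads should contain similar amounts unless the chilling is prolonged. Any masking would then multiply the ratio by roughly the same factor in both groups, and would cancel just as an antibody preference does. Random loading differences would add scatter, which the five plants per treatment will capture.

Nor is either band being obliterated, since both are already visible and resolved at 17 and 19 kDa. The large subunit, near 50 kDa, is too far away to contribute to either box, whatever signal it gives.

The default is therefore appropriate. Blot the unfractionated extracts with both treatments on each gel, draw equal boxes around the two bands, subtract local background and take the ratio within each lane. Compare log ratios between treatments, with the plant as the replicate. The planned Ponceau stains the whole membrane, so a glance at the low-mass region during the transfer check will show whether the lanes are comparable there.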